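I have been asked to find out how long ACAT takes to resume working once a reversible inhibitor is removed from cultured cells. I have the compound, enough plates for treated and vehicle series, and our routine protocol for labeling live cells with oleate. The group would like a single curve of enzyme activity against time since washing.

What else will treatment have changed? Unused cholesterol will have pooled near ACAT, even after five minutes. Live labeling would count the resulting burst as recovery and run above vehicle, so I must set the cholesterol supply myself.

I'll solubilize each harvest with CHAPS and salt, add one volume to ten of bile salt–phospholipid micelles loaded with excess cholesterol, and measure ester made from radioactive oleoyl-CoA. My curve will be activity per milligram relative to vehicle harvested alongside. K-604's inhibition withstands such handling, but I'll test an unwashed dose series in case dilution weakens our compound's.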